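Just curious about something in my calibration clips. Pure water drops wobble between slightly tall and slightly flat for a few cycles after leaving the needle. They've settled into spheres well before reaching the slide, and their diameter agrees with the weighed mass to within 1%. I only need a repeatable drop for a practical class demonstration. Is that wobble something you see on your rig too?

I don't have a rig of my own, but that wobble is completely normal. The drop stretches as it detaches, then surface tension pulls it back and it overshoots until viscosity damps the motion. Yours are spherical before landing and match the weighed mass to 1%, so there is nothing to fix.

For the class, keep the same needle and height, feed slowly enough that each drop falls under its own weight, and discard the first few after refilling. It's worth showing the students a slowed clip too, since the wobble is a lovely example of surface tension acting as a spring.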